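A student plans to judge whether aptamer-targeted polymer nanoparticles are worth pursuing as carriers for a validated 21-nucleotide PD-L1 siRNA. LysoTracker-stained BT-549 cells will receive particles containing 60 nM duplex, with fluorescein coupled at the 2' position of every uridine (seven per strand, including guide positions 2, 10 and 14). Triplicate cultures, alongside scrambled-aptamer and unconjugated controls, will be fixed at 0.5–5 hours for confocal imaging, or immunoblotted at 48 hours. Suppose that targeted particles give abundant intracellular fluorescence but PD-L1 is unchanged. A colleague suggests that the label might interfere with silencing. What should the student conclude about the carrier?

Unchanged PD-L1 counts against the carrier only if its cargo could have silenced the gene on reaching the cytosol. The sequence is validated, but that validation does not extend to a duplex carrying fourteen fluoresceins.

To work, the duplex must load into Argonaute 2, lose its passenger strand and pair with the message in a precise geometry. A single dye at a passenger-strand end is usually tolerated, as are small 2' groups such as fluoro or O-methyl at many positions. Fluorescein, however, is about as large as a whole nucleotide, and here it occupies a third of the positions. Guide position 2 begins the seed and is held tightly by the protein, position 10 lies at the cleavage site, and position 14 is sensitive even to modest 2' bulk. The colleague is therefore very likely right: this duplex should silence poorly or not at all, however well it is delivered. The scrambled-aptamer and unconjugated particles cannot reveal this, because they carry the same cargo.

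The imaging remains useful. If targeted particles give more intracellular signal than both controls, that supports aptamer-dependent uptake. It does not establish endosomal escape, since signal outside LysoTracker-positive compartments may still lie in early endosomes.

To separate cargo failure from delivery failure, the student should transfect labelled and unlabelled duplexes side by side with a standard lipid reagent. Knockdown by only the unlabelled duplex would confirm interference. The particle experiment should then be repeated with unlabelled siRNA and a nonsilencing control, using a single passenger-end dye for imaging. Failure with a demonstrably active cargo would point to a real delivery problem.

For now, the student can conclude that the particles enter cells, but their ability to deliver functional siRNA has not been tested. The carrier should be retested with unlabelled siRNA before any decision to drop it.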